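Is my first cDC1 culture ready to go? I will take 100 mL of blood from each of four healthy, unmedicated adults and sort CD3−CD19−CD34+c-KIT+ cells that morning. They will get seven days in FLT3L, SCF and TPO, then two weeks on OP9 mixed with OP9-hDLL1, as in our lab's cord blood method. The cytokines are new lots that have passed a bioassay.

People usually warn about inactive cytokines, but the bioassay takes care of that. The weak spot is that you have kept the method and swapped the tissue. Progenitors from different places can look alike on a sorter and still need different surroundings to divide. Yours come from non-mobilized adult blood, so you risk spending a scarce sample on three weeks of very little growth.

These cells can refuse to expand without feeders, and OP9-only feeders can serve them badly too. I would drop the first week and replace parental OP9 with human marrow mesenchymal stromal cells, which probably support growth better. Irradiate both feeders, plate 2,250 human cells with 750 OP9-hDLL1 per round-bottom well, and add 1,000 progenitors next day. That can give around 100-fold expansion and ten times the live yield, with a richer cDC1-like fraction. Experience elsewhere is mixed, so run your first donor on both feeder mixtures before bleeding the other three.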